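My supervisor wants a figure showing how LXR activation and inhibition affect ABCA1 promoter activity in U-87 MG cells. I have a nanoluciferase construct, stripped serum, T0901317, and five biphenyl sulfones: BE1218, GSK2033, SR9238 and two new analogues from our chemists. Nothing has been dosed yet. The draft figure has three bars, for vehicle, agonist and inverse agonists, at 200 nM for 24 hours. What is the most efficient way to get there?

Most people would look up the three known sulfones, find them called inverse agonists, and put the new analogues in the same bar. That bar could hide opposing effects. Small structural changes alter which coregulators LXR binds, and this family includes both activators and suppressors. GSK2033 and SR9238 lower ABCA1 reporter activity in astrocytoma cells, whereas BE1218 can raise it partway. The BE1218 finding is narrowly supported and at odds with older work, which is another reason to measure it yourself.

Draw the bars only after the following work.

1. Give every ligand its own concentration-response curve in U-87 MG under your planned conditions, with replicates and vehicle. Include 200 nM and establish the T0901317 maximum. Initially keep the sulfones at 1 µM or less, as higher SR9238 doses can produce false nanoluciferase activation.
2. Score the wells as 100 × (compound − vehicle)/(T0901317 maximum − vehicle), without clipping at zero. Read plateaus close to 100 as full agonism, smaller positive ones as partial agonism, and negative ones as suppression.
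3. Let the 200 nM scores define the bars, treating differences inside replicate error as ties. You will probably need an intermediate category, and the new analogues start unassigned.
4. Seek agreement from TR-FRET measurements of SRC1 recruitment to both isoforms. Potency at LXRβ is more informative for ABCA1, while the size of induction must come from cells. Corepressor displacement cannot settle direction, since the suppressor SR9238 displaces corepressors too.
5. Rerun non-recruiters with 3 µM 24-hydroxycholesterol present to look for antagonism. Caption negative bars "suppressors", as competition with residual sterols could explain them.
6. Verify native ABCA1 mRNA and cell survival. Mention that T0901317 also activates PXR and that GSK2033 reportedly activates PXR, FXR and RXR.

Restrict the figure's claim to this promoter and line. Primary cells, animals and hepatic lipogenesis need their own measurements.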